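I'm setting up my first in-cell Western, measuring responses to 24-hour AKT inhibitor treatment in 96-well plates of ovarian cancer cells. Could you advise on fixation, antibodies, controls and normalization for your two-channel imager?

I'd start with formaldehyde fixation, a phospho-antibody in the 800 nm channel and a cell stain in the 700 nm channel. Use pPRAS40 T246 or pS6 as the main readout, because ATP-competitive inhibitors such as capivasertib can raise pAKT, whereas allosteric ones such as MK-2206 lower it.

1. Seed about 5,000 to 10,000 cells per well in black, clear-bottom plates, aiming for 70 to 80% confluence at fixation. Fill the outer wells with PBS and dose in triplicate with matched DMSO.
2. Remove the medium and immediately fix in 4% formaldehyde for 20 minutes at room temperature. Permeabilize in 0.1% Triton X-100 for 15 minutes. If the signal is weak, try cold methanol for 10 minutes instead of Triton.
3. Block for an hour in a TBS-based blocker, then add 50 µL of primary overnight at 4 °C. Choose antibodies validated for immunofluorescence and test 1:100 to 1:800.
4. Wash four times in TBS with 0.1% Tween. Add secondary at about 1:800 with a stain such as CellTag 700 for an hour in the dark, then wash again.
5. Empty the wells, wipe the plate bottom and scan, optimizing the focus and avoiding saturation.

Include vehicle wells, background wells with secondary but no primary or cell stain, and a strongly inhibited control, such as 1 µM MK-2206 for two hours. Subtract background in each channel, divide the phospho signal by the cell stain, and express it relative to vehicle on that plate. For a phospho-to-total ratio, replace the stain with a total antibody from another host species. Don't rely on that ratio alone for AKT, because 24 hours with an ATP-competitive inhibitor can lower total AKT, particularly at high doses. This varies between lines, so measure pAKT and total AKT in parallel wells, each against the cell stain.

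Make the first plate a pilot with a cell dilution series to check linearity, and confirm a few conditions by ordinary Western, since wells can't reveal nonspecific bands. Pipette gently down the walls and inspect the raw cell stain, because 24 hours of drug can loosen cells and ratios from sparse wells are unreliable.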